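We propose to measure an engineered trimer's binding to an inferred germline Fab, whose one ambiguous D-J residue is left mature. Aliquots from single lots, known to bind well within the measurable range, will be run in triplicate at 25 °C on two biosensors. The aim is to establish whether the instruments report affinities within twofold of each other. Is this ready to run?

Review. Batch variation is the natural objection, but both instruments receive the same lots.

I also paused at the mature residue. One donor's junction can misrepresent those that other people independently make, and may exaggerate binding. Were this Fab judging priming immunogens, that position should carry the residue most frequent in unexposed repertoires.

The affinity here may indeed be flattering, but that misleads only someone who extends it to human precursors. You are comparing two measurements of the same molecular pair. Whatever the residue contributes is present on both machines, and cannot create a disagreement between them. Keep the Fab as designed, run the triplicates, and compare the fitted affinities.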